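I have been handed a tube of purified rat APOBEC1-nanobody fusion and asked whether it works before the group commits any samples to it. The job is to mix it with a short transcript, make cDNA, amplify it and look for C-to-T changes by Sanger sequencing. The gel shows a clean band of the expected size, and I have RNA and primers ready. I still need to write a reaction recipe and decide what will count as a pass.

Each edited C becomes U and is read as T, so the trace shows the share of molecules the enzyme changed. That depends on conditions as well as protein quality. I would normally choose physiological salt, but this fusion can look dead at just 75 mM NaCl, or at 25 °C.

I will therefore use 20 mM Tris pH 7.5, 5 mM DTT, RNase inhibitor and about 20 mM final NaCl. Every component counts toward that total, adding its stock salt concentration × added volume / reaction volume, so I need concentrated protein. I will incubate 1.2 µM enzyme with 0.1 µM RNA for 16 hours at 37 °C, beside a no-enzyme control.

On the sense strand, I will calculate T/(C+T) at unpaired cytosines following A or U. About a quarter is a pass, while anything under roughly 5–10% disappears into noise.

These limits rest on one construct, and other labs' results are mixed. I will check ours at 20, 50, 75 and 150 mM NaCl before judging the tube.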